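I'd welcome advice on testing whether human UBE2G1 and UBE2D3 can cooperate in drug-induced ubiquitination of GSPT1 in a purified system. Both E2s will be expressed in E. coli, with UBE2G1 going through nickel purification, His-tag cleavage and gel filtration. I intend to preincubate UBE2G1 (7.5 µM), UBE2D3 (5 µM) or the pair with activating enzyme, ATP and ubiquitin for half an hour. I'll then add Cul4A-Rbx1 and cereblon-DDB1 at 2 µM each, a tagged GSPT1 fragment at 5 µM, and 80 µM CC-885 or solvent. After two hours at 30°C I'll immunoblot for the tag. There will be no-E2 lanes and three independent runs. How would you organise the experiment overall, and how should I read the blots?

Your design will work. Run no E2, each E2 alone and the pair, all with and without CC-885, on one gel per run. Cooperation means drug-dependent, high-molecular-weight GSPT1 with the pair, clearly exceeding the two single-E2 lanes combined.

Expect UBE2D3 alone to add single ubiquitins or short chains, and UBE2G1 alone to do little, because it mainly extends K48 chains on already ubiquitinated substrate. Together they should shift those short conjugates upwards. Solvent and no-E2 lanes should show essentially unmodified GSPT1.

Bacterial expression is fine, since these small E2s fold well in E. coli and need no modifications for activity, and the same preparations serve alone and together.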